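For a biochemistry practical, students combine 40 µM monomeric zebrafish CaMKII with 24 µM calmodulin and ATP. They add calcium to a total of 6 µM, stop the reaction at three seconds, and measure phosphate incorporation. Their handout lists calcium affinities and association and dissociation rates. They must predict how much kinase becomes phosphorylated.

Question 1. How much calmodulin could carry four ions?

The ceiling is 6/4, or 1.5 µM. Expect much less, because the ions are shared among abundant calmodulin molecules, and the rapidly exchanging N-lobe is seldom full alongside the slowly filling C-lobe.

Question 2. A student calculates four-ion calmodulin at equilibrium and lets only that form bind kinase. Do the errors cancel?

They do not. Restricting binding loses a factor of a few, since calmodulin usually binds first and finishes loading later. Assuming equilibrium dominates, leaving a net overestimate that can reach two orders of magnitude. This is a theoretical expectation, which students should check against their measurements.

Question 3. What should the student calculate instead?

The student should integrate mass-action equations to three seconds, tracking zero, one or two ions per lobe, on and off kinase. Calcium must be conserved and binding cycles thermodynamically consistent. Paired subunits phosphorylate at about 1 per second with four ions, and 10 to 20 times slower with one loaded lobe.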